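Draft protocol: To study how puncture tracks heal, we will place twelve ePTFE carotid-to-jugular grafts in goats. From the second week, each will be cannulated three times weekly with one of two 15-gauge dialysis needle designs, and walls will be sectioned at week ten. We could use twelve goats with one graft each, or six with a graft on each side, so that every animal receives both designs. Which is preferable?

Comments: The smaller design exposes two parallel outlets to one source of obstruction. Parallel outlets protect against failure only while one stays clear, and a common insult can close them on the same schedule.

Although your subject is needles, every graft may provoke stenosis in its jugular. With two, the head could lose much of its drainage before the study is halfway through. Each goat lost would take both sets of mature puncture tracks with it, and easy cannulation would be no assurance that it was safe.

Grafting both sides can produce bilateral outflow narrowing and fatal brain edema in goats at around four weeks, even with standard ePTFE. Some laboratories fare better than others, so treat this as a possibility to monitor. The twelve-goat option is a reasoned precaution, though it won't stop stenosis on the grafted side.

1. Assign six goats at random to each needle, three grafted on the left and three on the right.
2. Leave the other jugular undisturbed.
3. Scan both veins and the graft at one cannulation session each week.
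4. If both veins narrow, put the brain ahead of the access: obtain prompt veterinary review and check more often.
5. Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies.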